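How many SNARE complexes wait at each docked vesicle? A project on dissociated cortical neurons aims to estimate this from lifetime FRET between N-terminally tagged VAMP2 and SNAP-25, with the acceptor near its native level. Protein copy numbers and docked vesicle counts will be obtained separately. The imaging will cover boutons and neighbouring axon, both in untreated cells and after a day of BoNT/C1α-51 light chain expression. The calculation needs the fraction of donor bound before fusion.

Cleaving syntaxin in these neurons abolishes shaft FRET but only about halves bouton FRET. Shafts go to zero because their complexes are leftovers of exocytosis, while boutons retain some 12–16% binding. Treating those boutons as blank would remove about as much signal as you hope to count.

Instead, reference every bound fraction to donor-only boutons. An untreated bouton then holds pre-fusion binding P plus post-fusion binding C, and its shaft holds C alone. Assuming C is equal in both places:

P = bouton bound fraction − adjacent shaft bound fraction.

Expect P to average 0.10–0.14, and pool many boutons because individual values scatter widely. It follows that:

Detected pre-fusion complexes per docked vesicle = P × donor-tagged molecules per bouton ÷ docked vesicles per bouton.

This ratio misses complexes with untagged partners and does not place each complex at a vesicle. The treated signal cannot tell you their composition either, since binary, cleavage-resistant and fragment-containing complexes look alike. Nor does it count releasable vesicles, because release is blocked.

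List that signal separately as toxin-resistant FRET, and calculate from the untreated bouton-minus-shaft difference.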